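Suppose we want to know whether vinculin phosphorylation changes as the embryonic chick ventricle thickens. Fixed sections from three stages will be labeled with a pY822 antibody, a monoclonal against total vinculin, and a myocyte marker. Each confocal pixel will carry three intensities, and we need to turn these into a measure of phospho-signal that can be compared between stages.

The customary sum, Σ(P × M), multiplies background-corrected phospho-intensity P by a total-vinculin mask M, so it erases anything the monoclonal misses. Each channel records its own antibody's binding, and the two need not coincide. In fixed developing mouse heart, monoclonals mark adhesions while specific pY822 lies mainly in cytoplasmic puncta, where M is zero. This is not established in chick, but dropping M costs little. Lacking Y822F tissue, set the threshold from phosphatase-treated sections, which test phosphate dependence though not protein identity. Then compare ΣP/A, summing above-threshold pixels throughout whole myocytes of area A.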